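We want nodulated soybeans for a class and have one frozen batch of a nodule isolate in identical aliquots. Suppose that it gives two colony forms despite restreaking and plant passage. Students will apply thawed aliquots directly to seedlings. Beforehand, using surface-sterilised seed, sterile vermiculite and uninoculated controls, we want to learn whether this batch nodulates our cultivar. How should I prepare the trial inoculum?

Stray rhizobia are the customary concern, but your clean materials and controls cover them.

Those recurring forms do suggest that something labelled as one might be several, which misleads whenever a group's output is assigned to an individual. Fly physiologists can overestimate one transmitter vesicle's effect this way, probably because several release together. Similarly, two bacteria, probably clumped, can survive streaking and nodule passage and be described as one dimorphic strain.

You, however, are asking about the batch, and students will use that same material. Whether it holds one organism or two, the answer applies. Thaw an aliquot, mix it normally, and apply it directly at the class dose. After about four weeks, look for nodules on inoculated roots and none on the controls.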